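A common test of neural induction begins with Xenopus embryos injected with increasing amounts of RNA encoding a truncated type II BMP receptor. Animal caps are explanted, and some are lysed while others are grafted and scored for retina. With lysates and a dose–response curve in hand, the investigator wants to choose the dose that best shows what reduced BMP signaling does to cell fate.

Let B(d) and A(d) be the remaining BMP and Activin/Nodal activities at dose d. The receptor can lower both, probably through shared ligands and partners, and A can collapse while B remains substantial.

Retinal yield is therefore R(B, A). Because dual blockade favors retina, maximizing R can select for losing both signals. Attribution to BMP requires R(B, 1), so A must be measured.

Blot stage 15 caps across 0–500 pg per cell, ensuring that control phospho-Smad2 is detectable and total Smads are steady. Then calculate:

B = (phospho-Smad1/5/8 ÷ loading control) ÷ the same ratio in controls.

A = (phospho-Smad2 ÷ loading control) ÷ the same ratio in controls.

The correct dose minimizes B while A stays within control variation. There may be no solution with B below one, in which case you change reagents or acknowledge dual inhibition.

Reports conflict, so establish both curves yourself. R also depends on the system, since prolonged dual blockade can repress eye-field genes in adherent human embryonic stem cells. Outside caps, compare retinal outcomes with Activin/Nodal inhibited and uninhibited.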